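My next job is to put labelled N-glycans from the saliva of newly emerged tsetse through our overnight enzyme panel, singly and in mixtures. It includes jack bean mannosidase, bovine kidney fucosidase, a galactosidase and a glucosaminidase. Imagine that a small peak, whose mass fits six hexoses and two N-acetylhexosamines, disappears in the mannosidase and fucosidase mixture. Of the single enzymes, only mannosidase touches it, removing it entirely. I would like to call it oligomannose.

I should assign it as oligomannose in the normal way. The peaks that cause trouble in this mixture are minor ones capped with GlcNAc, which partly withstand mannosidase and then go missing once kidney fucosidase is included, even when they lack fucose. Those need their own glucosaminidase digest and a composition before anyone calls them fucosylated.

Mine would be cleared by mannosidase alone, leaving no extra loss to explain. Its resistance to glucosaminidase and its mass both agree with that reading. Its area goes into the oligomannose total.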